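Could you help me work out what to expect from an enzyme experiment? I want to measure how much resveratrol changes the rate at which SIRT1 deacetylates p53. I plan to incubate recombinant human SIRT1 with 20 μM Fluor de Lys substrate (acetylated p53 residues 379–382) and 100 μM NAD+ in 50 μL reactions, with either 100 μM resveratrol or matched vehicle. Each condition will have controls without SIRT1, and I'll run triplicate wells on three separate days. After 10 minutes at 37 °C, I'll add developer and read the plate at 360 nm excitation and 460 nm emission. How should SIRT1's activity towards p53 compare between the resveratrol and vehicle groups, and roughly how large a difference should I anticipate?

The detail that matters is the aminomethylcoumarin attached to the Fluor de Lys peptide, immediately after the acetylated lysine. Could that label change how SIRT1 responds to resveratrol? It would have to take part in binding, and it does. Resveratrol packs against the bulky aromatic dye and helps hold the peptide on the enzyme, lowering its Km. Native p53 has no such group there. Your 20 μM substrate is well below the usual Km for this peptide, so tighter binding translates into a much faster reaction.

You should therefore expect the resveratrol wells to give several times the blank-corrected signal of vehicle, roughly three- to tenfold, provided substrate is not running out. That increase will reflect the labelled peptide. Towards unlabelled p53, expect little or no stimulation, with a rate ratio near one. Resveratrol can stimulate deacetylation of certain natural sequences with suitably placed hydrophobic residues, but an effect on one substrate does not transfer to another.

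Your controls will not expose this, because the extra deacetylation is real, requires SIRT1 and will reproduce nicely on all three days.

To answer your question, use an unlabelled p53 peptide extending to both sides of acetyl-K382 and measure product by HPLC or mass spectrometry, or use acetylated full-length p53 with a quantitative acetyl-K382 immunoblot. Take initial rates at subsaturating substrate, and run Fluor de Lys alongside to confirm that your resveratrol is active.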